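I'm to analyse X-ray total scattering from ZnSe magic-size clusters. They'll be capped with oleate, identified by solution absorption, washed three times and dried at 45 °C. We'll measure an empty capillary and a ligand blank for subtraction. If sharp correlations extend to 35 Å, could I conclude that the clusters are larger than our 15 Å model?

Container background is the usual worry, but the blanks deal with it.

My concern is the processing between identifying something fragile and determining its structure. Processing can supply a substitute that gets modelled as the original. In 14-3-3 protein crystals, a linker can take the intended peptide's place, probably because the kinase used in preparation phosphorylates both.

My substitute would be ordinary quantum dots, making me overestimate cluster size. Oleate-capped CdS clusters can form them during purification, for unknown reasons and not in every lab. Temperature also switches CdS isomers, even in powder. For ZnSe, these are only suspicions.

I couldn't draw that conclusion yet. Starting with phenylacetate helps CdS, so I'll request a phenylacetate batch alongside the oleate one, both dried unheated and held at a fixed temperature. I'll compare absorption before washing, after drying and after scattering, and fit only powder with an unshifted peak and no new long-wavelength absorption.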